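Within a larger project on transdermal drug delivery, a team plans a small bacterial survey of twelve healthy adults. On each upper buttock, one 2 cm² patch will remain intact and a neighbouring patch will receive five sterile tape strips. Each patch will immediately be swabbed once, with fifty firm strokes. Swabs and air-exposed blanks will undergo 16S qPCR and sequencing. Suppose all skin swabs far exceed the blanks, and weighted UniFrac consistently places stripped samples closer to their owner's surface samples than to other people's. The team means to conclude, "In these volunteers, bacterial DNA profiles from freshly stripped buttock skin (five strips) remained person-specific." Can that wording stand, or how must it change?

Your comparison borrows from ordinary surface swabbing, where showing individuality depends on recovering enough DNA, sampling comparable sites and comparing people on equal terms. The first of these could have failed after stripping, since removing outer cells also removes bacteria and can leave reagent contaminants dominating the profile. With every skin swab far above the blanks, that explanation has little force. Neighbouring patches and identical swabbing also keep site and technique comparable, and swabbing each patch only once avoids depletion by an earlier swab.

Depth deserves more thought. Five strips remove only part of the stratum corneum, by an amount that varies between people, and fifty firm strokes may collect material from furrows and follicle openings. Some recovered DNA could be residual or redistributed surface DNA. That would matter if you claimed a distinct community living in deeper skin. Your sentence, however, names the procedure and describes what was recovered afterwards, so it holds whichever layer the DNA came from. Likewise, 16S methods cannot distinguish living cells from dead ones, but you say "bacterial DNA profiles", which is exactly what they measure.

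Weighted UniFrac emphasises abundant lineages and can miss differences between people who share the same dominant organisms. That would tend to obscure individuality, yet you would have seen it consistently. The word "remained" might suggest stability over time, but "freshly stripped" fixes the moment, and the intact neighbouring patch is a reasonable stand-in for the state before stripping. Twelve adults would be thin support for a claim about everyone, and the two sides of one person are not independent volunteers, but you restrict the conclusion to those sampled and rest it on a consistent pattern.

The wording can stand as written. Given the results you describe, I am confident that it says what the survey shows.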